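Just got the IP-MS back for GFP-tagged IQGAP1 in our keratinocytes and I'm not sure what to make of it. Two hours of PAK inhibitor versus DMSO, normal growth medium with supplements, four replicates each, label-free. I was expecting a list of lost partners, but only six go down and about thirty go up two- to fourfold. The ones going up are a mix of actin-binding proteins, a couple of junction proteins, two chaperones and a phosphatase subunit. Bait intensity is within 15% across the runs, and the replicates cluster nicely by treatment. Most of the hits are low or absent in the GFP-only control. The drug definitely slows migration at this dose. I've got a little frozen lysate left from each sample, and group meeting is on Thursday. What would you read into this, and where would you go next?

My best bet is that the result is real and reflects IQGAP1 changing location. Two hours of PAK inhibition is long enough to remodel actin and cell contacts, and gains in actin-binding and junction proteins fit IQGAP1 settling at the cortex and junctions in less motile cells. That could be either a cause or a consequence of slower migration. Many of the thirty may also arrive together on actin filaments, so I wouldn't count them as separate interactions.

The next possibility is that the drug changes extraction, leaving more of these proteins in the soluble lysate, which even bait recovery doesn't exclude. The third is that PAK phosphorylation, perhaps driven by growth factors in your supplements, normally releases partners from IQGAP1, so blocking it leaves more bound. That is attractive, but these data can't establish it. I'd put little weight on the chaperones and keep the phosphatase subunit as a lead.

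Before Thursday, check that the hits survive FDR correction, have several peptides and aren't driven by imputed DMSO values. Give the six losses equal attention, since they could include the PAK-dependent partners you wanted. Spend the lysate on input blots for two or three hits, plus a PAK activity marker such as phospho-MEK1 Ser298, rather than another IP. Flat inputs support altered association, while inputs that rise with the IP point to extraction or abundance. If you have cells growing, image GFP-IQGAP1 with phalloidin and E-cadherin, with and without drug. That is the quickest test of relocation.

Afterwards, I'd run co-IP westerns at 0, 10, 30 and 120 minutes at matched confluence. Changes that precede the change in cell shape are your best candidates for direct regulation. Add latrunculin to a parallel lysate to see which depend on actin filaments, and confirm with an unrelated PAK inhibitor or knockdown. Early, actin-independent hits would justify phosphosite mapping. For those, also compare supplement-starved and briefly restimulated cells, each with and without drug. Blocked release would show as a drop on stimulation that the drug prevents, with little change in resting binding.

For group meeting, show a volcano plot coloured by function, and say that the inhibitor increases recovery of actin and junction proteins with IQGAP1, with relocation as your working model.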